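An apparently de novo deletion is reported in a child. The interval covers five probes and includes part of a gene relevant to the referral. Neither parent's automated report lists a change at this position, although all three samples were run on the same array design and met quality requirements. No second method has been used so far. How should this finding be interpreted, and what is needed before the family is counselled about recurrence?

Treat this as an unconfirmed deletion of undetermined inheritance. A five-probe call can be an artefact, and a parent can carry the same deletion without it being reported. Calling scores depend on probe count and noise, so a real deletion this small may just clear the threshold in the child and just miss it in a parent.

Start by viewing the probe data for all three samples together. On CGH, a true heterozygous deletion should approach a log2 ratio of -1, though not necessarily at every probe. A similar shift in a parent, even at only two or three of the probes, suggests a missed call, and a uniformly smaller one raises mosaicism. A weak, uneven shift in the child, or the same call in unrelated samples, suggests an artefact or common variant.

Then test the child and both parents by an independent method. Use MLPA if a kit covers the exons, or otherwise ddPCR or qPCR with at least two assays inside the interval. If well-placed assays show two copies in the child, the finding should be withdrawn. If only the child has the deletion, confirm sample identity and parentage with STR or SNP markers, with appropriate consent.

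Assess pathogenicity separately. Establish which exons are lost, allowing for the gaps to the nearest normal probes, whether the reading frame is disrupted, and whether loss of function causes a matching disorder. An intronic deletion may be harmless, and a recessive gene requires a search for a second variant.

If possible, sequence the breakpoint, because a junction PCR detects low-level parental mosaicism that dosage assays miss. Parental FISH can check for a rare balanced insertion if the segment is large enough, and is most worthwhile with a history of miscarriages or affected relatives.

For a confirmed, causal de novo deletion, recurrence is usually quoted at about 1% or less, since blood testing cannot exclude germline mosaicism. The figure is higher for some X-linked genes, notably DMD, or with detectable parental mosaicism, while a heterozygous parent has a 50% chance of transmission. Prenatal testing can be offered in each case. Until then, tell the family that the result is provisional.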